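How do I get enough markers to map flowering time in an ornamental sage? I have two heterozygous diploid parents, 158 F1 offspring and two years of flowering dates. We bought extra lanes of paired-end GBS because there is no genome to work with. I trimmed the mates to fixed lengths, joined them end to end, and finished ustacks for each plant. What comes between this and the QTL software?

Most people run cstacks next, but it can lose the majority of shared tags without reporting an error. Deeply sequenced tags are especially vulnerable, so your extra lanes could actually leave you with a sparser map. Let ustacks do the merging too.

1. Take all consensus sequences from every plant and give each a unique header containing the plant's name.
2. Write them to a single FASTQ with uniformly high dummy qualities.
3. Run ustacks on that file with `-m 1 -M 2 -N 4`. One record now stands for an entire locus, so a depth of one is valid. The mismatch settings are a starting point for variable material like yours.
4. Count different plants per cluster and retain, say, those with at least 80 of your 160.
5. Search the survivors against themselves with blastn, leaving one representative of each group with at least 98% identity.
6. Map each plant's trimmed reads to these representatives with Bowtie 2 and genotype with GATK, asking for about eight reads per call. Drop SNPs flanking the join between mates, where indels produce artifacts.

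Don't skip step 5. An F1 map depends on sites that are heterozygous in a parent. If both alleles remain in the reference, their reads separate and you see two apparently homozygous loci. At a permissive presence cutoff, that can cost around half your SNPs. Getting fewer SNPs after loosening the cutoff is a sign that duplicates remain.

This approach has only been assessed on a few plants with older releases, so run a comparable cstacks merge alongside it. You should recover almost all its shared tags, though you will gain little if it already works well. Try nearby mismatch and identity values, going stricter if genotypes conflict within tags. Then build your linkage groups and scan for QTL.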